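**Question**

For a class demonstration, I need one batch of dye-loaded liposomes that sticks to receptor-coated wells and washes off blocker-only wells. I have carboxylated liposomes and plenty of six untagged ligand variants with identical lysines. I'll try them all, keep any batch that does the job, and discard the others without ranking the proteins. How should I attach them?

**Best answer**

This resembles a variant comparison, where an attachment can change behaviour that then gets attributed to the native protein. Similarly, a foreign tail can let a yeast kinase rescue a defect that the normal kinase cannot. On liposomes, random coupling can silence a good variant despite unchanged lysines, probably through yield or orientation.

That may happen to yours, but it misleads only if you draw conclusions about the proteins themselves. You want any working conjugate, and will test the very batch you use. Go with ordinary EDC/sulfo-NHS coupling: activate the liposomes, add protein in amine-free buffer, quench, remove unbound protein, and keep a batch that works.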